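An analyst would naturally assume that lead retained on beads bearing lead-binding DNA had been recognised by the sequence. Yet in dilute buffer, control DNA retains it too, along with other metals. The backbone and support provide countless sites of their own.

Biochemists make a similar assumption when testing molecular tweezers, compounds that keep proteins apart, in bead-based assays. Many of these compounds cling to the resin, and real inhibitors get overlooked. In each case, material brought in as a scaffold joins in the chemistry.

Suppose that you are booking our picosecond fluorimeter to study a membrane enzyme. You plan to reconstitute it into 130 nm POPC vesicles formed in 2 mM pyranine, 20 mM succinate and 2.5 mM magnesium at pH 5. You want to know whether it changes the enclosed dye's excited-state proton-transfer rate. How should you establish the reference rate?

Your scaffold also presents a large area to a small amount of solute, so even faint attractions may matter. The inner leaflet corresponds to the beads, and its lipids far outnumber the enclosed dye molecules. Probably through interaction with them, trapped pyranine transfers at about 5 ns⁻¹, against 9 in bulk water. A free-dye reference would make your enzyme seem to halve the rate.

We recommend measuring the reference in dye-loaded, protein-free vesicles, since the evidence for the exact value is limited. Gel-filter every preparation just before your session, because external dye conceals the slowing. Bring free dye and a little unfiltered suspension at matched buffer and pH, both of which should read near 9 ns⁻¹. Excite near 400 nm, collect at 440–470 nm, and let the fit float from 5 ns⁻¹. If your interest is proton movement at the membrane surface, bring a lipid-tethered derivative, because trapped dye can remain unchanged while transfer there speeds up severalfold.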